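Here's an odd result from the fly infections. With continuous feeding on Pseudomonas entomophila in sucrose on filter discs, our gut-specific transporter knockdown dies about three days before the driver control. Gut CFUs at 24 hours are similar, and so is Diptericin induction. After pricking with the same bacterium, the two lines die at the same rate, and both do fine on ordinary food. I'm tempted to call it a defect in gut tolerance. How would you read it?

I'd suspect starvation sensitivity first. Sucrose discs are a poor diet, and P. entomophila suppresses feeding, so a transporter knockdown could run out of reserves sooner yet look normal on food or after pricking. Dehydration is also possible if the suspension is their only drink, and sucrose controls would miss it because theirs is clean.

Run both lines on sucrose-only discs and on water alone, alongside a short oral infection followed by ordinary food, and continuous infection with and without separate water. Earlier death without bacteria points to nutrition. If water closes the gap without lowering CFUs, suspect water stress. If uninfected survival matches and the gap persists with water and after the pulse, tolerance becomes a good reading.

Before claiming it, check intake with blue dye and measure CFUs at 48 and 72 hours, or just before deaths begin, since one time point can miss failed clearance. If those match, use Smurf assays and PH3 staining to distinguish barrier leakage from failed repair, and confirm with a second RNAi line.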